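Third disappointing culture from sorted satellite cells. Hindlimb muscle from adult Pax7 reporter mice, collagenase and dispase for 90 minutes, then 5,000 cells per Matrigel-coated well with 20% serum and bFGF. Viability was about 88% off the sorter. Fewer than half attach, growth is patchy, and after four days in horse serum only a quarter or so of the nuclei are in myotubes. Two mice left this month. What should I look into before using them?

I'd look first at attachment and density, because poor fusion probably follows from them. If fewer than 2,500 cells stick, anything larger than a 96-well is sparse, and myoblasts need neighbours to fuse.

Patchy growth makes the coating my first suspect. Thaw a fresh Matrigel aliquot on ice, dilute it about 1:10 in cold DMEM, coat for 30 to 60 minutes at 37°C, and plate straight after aspirating. Seed around 10,000 to 15,000 cells per square centimetre, which your 5,000 gives in a 96-well. Fresh satellite cells attach slowly, so avoid changing medium for 48 to 72 hours, and just top up fresh bFGF at 2.5 to 5 ng/ml daily. Switch at 70 to 80% confluence, rinsing away the bFGF before adding 2 to 5% horse serum.

Next comes damage during isolation, which 88% viability straight off the sorter doesn't exclude. Use a 100 micron nozzle at about 20 psi, collect into serum-rich medium, and plate promptly. Ninety minutes is a normal digest, so I'd shorten it only if the trouble began with a new enzyme lot.

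Third is purity, since a few fibroblasts can overtake the culture and dilute the fusion index. Stain any remaining wells for desmin or MyoD and PDGFRα, or check the reporter if it is a permanent lineage label. If the unfused cells aren't myogenic, tighten the gate and exclude CD31, CD45 and Sca-1. If they are myogenic but sparse, fix the density, and if crowded, try another horse serum lot.

Before using a mouse, test your coating and media on borrowed primary myoblasts, or C2C12 cells as a less sensitive check. Then use one animal to compare old and fresh Matrigel at two densities, keeping some digest unsorted. Good myogenic growth only from the unsorted portion implicates the sort, in which case use magnetic enrichment or preplating for the last mouse.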